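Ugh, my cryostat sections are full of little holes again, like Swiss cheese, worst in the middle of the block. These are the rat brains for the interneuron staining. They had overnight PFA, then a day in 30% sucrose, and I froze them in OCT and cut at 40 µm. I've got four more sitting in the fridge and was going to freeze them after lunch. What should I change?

Hold off freezing unless they have sunk. This sounds like ice crystal damage, worst where sucrose arrives last and freezing is slowest, and one day is usually too short for a rat brain.

1. Leave them in fresh 30% sucrose at 4 °C until they sink, typically two to four days, then allow another day. Cutting 5 mm slabs speeds this up.
2. Blot them, use minimal OCT, and freeze in isopentane cooled with dry ice to about −50 °C. Powdered dry ice also works.
3. Store them sealed at −80 °C and avoid thawing.

Try one first. If it sank but still has holes, suspect slow freezing, and consider a vibratome for the rest. The existing holes are permanent, so avoid those areas when counting.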